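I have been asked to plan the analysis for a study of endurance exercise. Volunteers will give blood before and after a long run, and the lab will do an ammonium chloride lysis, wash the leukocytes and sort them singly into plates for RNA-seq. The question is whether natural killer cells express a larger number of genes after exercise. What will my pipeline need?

The number of genes I detect depends on where the reads go. In sorted mouse blood leukocytes, a large minority of wells can carry globin RNA even after lysis and washing. I don't know the share for human blood, but measuring it is cheap, and heavy globin at one time point could distort a plain before-and-after comparison.

For each well I'll average log(normalised CPM + 1) across the human genes HBA1, HBA2 and HBB. I also want raw globin counts and their fraction of the library, to tell traces from heavy loads, all plotted by donor, plate and time point.

Should I just filter out the positives? That could cost a lot of good cells, so recognisable NK cells with adequate non-globin depth will stay. The score can enter my model of detected genes as a covariate, though the benefit is unproven and I'll need the unadjusted fit beside it.

My rule, then, is that trace or rare globin gets standard QC. Widespread, substantial globin gets both fits, and I'll claim an exercise effect only once I have confirmed it in globin-free cells.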